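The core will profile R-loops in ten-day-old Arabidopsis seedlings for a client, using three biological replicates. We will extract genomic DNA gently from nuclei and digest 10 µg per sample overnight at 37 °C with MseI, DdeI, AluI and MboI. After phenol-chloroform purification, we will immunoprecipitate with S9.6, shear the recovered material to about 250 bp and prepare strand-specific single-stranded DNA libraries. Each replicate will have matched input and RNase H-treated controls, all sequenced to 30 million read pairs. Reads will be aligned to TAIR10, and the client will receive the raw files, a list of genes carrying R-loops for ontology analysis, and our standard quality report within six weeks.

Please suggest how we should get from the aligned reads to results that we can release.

Most of this can follow a routine peak analysis. Four frequent cutters should give adequate resolution over genes, matched input accounts for copy number and much of the mapping bias, and the RNase H samples address S9.6 binding to anything other than hybrids. Thirty million pairs is ample for this genome. Plant cytosine methylation may hinder some cutting and broaden peaks, but mainly in heterochromatin, which contributes few genes.

The step I would trust least is turning peaks into a gene list. Common annotation tools assign each peak to the nearest transcription start or to a promoter window of several kilobases, which is reasonable in mammals, where genes lie far apart. Arabidopsis has a gene roughly every four to five kilobases. A peak near the end of one gene can easily be closest to its neighbour's start, and if that neighbour faces the other way, a sense R-loop is also relabelled antisense. I think this is a substantial risk, and the resulting ontology table would look plausible while every quality metric passed.

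Chloroplast and mitochondrial DNA also carry R-loops and can survive a nuclear preparation in variable amounts. Their reads could distort library scaling and add photosynthesis or respiration terms, although the extent depends on how clean the nuclei are.

I would keep uniquely mapped, deduplicated pairs on the five nuclear chromosomes, masking the mitochondrial insertion on chromosome 2. Split them by strand and call peaks against input with MACS2 in paired-end mode, using a genome size of about 119 Mb. Retain peaks present in at least two replicates and clearly depleted by RNase H. Then assign them by direct overlap with gene bodies, label each as sense or antisense, and flag those spanning two genes as ambiguous. Release the unambiguous list for ontology analysis, with intergenic and ambiguous peaks kept in the full peak table.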